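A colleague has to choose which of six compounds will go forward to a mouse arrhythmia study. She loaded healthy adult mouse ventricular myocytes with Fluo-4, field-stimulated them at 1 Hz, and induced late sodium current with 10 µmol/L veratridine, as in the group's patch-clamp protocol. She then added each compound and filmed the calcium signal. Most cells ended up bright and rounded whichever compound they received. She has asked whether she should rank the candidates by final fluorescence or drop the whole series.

The 10 µmol/L dose came from clamped cells, and these cells were intact and beating. A patch pipette fixes voltage and dialyzes sodium. Without it, a few persistently open channels can add sodium on every beat, which probably drives calcium loading through sodium/calcium exchange. The borrowed dose can be a hundredfold too high or more. Because hypercontracture is irreversible, even a useful compound would fail here, so these recordings justify neither ranking nor rejection.

She should restart near 20 nmol/L, recording continuously and counting transients that occur without a stimulus. These can appear within minutes. That starting value has limited support, so she should lower it if cells progressively shorten and raise it gently if they stay regular, until extra events persist in cells that survive the full protocol.

Each cell then goes through baseline, veratridine, veratridine plus compound, and veratridine again. Treatments should exceed two minutes, with events counted over the last 50 seconds. She can rank compounds by 1 − (mean count with compound)/(mean count with veratridine alone), provided events return on removal.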